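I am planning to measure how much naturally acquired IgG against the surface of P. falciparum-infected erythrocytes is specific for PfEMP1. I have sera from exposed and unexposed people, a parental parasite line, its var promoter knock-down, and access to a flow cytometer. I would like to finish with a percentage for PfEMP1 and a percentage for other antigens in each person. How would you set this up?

Treat the knock-down with mild trypsin and make that your baseline, unless you can obtain a matched SBP1 knockout. The untreated line probably still displays some PfEMP1, so relying on it could put your PfEMP1 figure 10 to 20 percentage points too low.

Incubate stage-matched trophozoite-infected cells of both lines in PBS, with or without 10 µg/mL TPCK-treated trypsin, at 37 °C for 15 minutes. Resist using more, because RIFINs are said to survive low concentrations but are lost at 1 mg/mL. Stop with inhibitor, wash, and stain all four preparations with serum at 1:10.

Correct for uninfected cells and unexposed donors. For each reactive serum, the other-antigen percentage is 100 times the digested knock-down signal divided by the mock parental signal. The balance is PfEMP1. Give the undigested comparison as a cautious PfEMP1 estimate too.

Support for this correction is slim, so confirm that the two digested lines reach a similar floor and that RIFIN and STEVOR bands survive on a blot. A persistently brighter parent may mean incomplete digestion, differing antigens, or resistant PfEMP1, for which the correction fails.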